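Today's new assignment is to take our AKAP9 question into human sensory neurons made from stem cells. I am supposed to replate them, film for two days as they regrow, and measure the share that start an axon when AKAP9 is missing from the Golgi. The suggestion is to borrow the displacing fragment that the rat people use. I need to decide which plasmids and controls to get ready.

Two days is the part that matters. In cultured adult rat DRG neurons, that fragment lowers long-term viability enough to defeat long imaging. This is not established for human neurons, but I should plan for it, or I might score dying cells as unable to regrow.

My first choice is CRISPR knockout with guides against human AKAP9, a BFP marker and membrane GFP. A non-targeting guide at equal DNA will be the control. I will stain sister coverslips for AKAP9 and GM130 at the start and end of filming, since I cannot assume the rat timing transfers. Then I will score initiation blind in living cells that began axonless, keep a separate death count and follow the same cells for an extra day.

Knockout has no proven survival advantage. If the harm comes from lacking Golgi AKAP9, it could simply arrive later, and failed initiation might still mean sickness.

I will order two independent guides, use the fragment only for quick readouts in healthy cells, and require control-level survival before claiming a defect.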